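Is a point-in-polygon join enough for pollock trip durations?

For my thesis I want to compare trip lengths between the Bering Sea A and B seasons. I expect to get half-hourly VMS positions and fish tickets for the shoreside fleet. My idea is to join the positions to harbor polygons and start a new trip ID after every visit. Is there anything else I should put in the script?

Yes, add a way to detect visits with no harbor position. Around one pollock trip in eight can lack an in-port fix at its beginning or end, most likely because transmission lapses. If your join misses a visit, the ID never advances, and the apparent duration can more than double.

Give each harbor and floating processor a zone, 10 nautical miles in radius where boats only come to call and tighter near grounds or traffic. Then do the important part: examine distance from port, speed and time between fixes together, and split where they indicate a call. Tune the cutoffs for each harbor.

Use fish tickets for missing destinations, checking the dates. If a ticket would have a 12-knot boat exceeding 14 knots, substitute the port nearest its last fix before the gap. Add dock travel by extrapolating linearly in small zones and using gap-free averages, by port and direction, in large ones.

Fleet-level durations from this generally agree with observers, though it hasn't been benchmarked against a simple join. Process both seasons this way before comparing them.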